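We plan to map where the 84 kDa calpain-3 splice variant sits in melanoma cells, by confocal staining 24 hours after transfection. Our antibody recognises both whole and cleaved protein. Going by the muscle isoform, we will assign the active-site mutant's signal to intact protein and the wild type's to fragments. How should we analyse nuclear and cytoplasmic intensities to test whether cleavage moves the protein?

Before choosing an analysis, look at how the groups got their labels. You are using the ability to cause a change as a stand-in for having undergone it. If something else can cause that change, both groups become mixtures and their contrast shrinks. Your images could match even if fragments and whole protein occupy different compartments, and you would wrongly decide that cleavage has no effect on location.

An active-site mutation stops only the cuts that calpain-3 makes itself, and the muscle isoform is a poor guide to this variant. In melanoma cells, expect both constructs to give substantial 84 kDa protein and similar fragments, including one near 60 kDa. The evidence is qualitative, and other proteases are the probable cause. Essentially only the wild type makes cells detach, so even a difference between the images might reflect injury.

Analyse the staining as wild type against mutant, without the intact and cleaved labels. To ask about cleavage, separate nuclei from cytoplasm at 24 hours and blot both fractions for empty vector, wild type and mutant, keeping floating cells apart. Include whole cells lysed directly in denaturing buffer to reveal any breakdown during fractionation. Then divide fragment signal by fragment plus full-length signal, and compare that value between compartments within each construct.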